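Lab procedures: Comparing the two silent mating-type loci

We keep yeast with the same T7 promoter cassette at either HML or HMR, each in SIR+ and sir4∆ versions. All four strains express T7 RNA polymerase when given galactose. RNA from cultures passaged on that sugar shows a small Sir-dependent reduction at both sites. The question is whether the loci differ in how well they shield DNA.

1. Return to stocks that have never seen galactose. Extended polymerase exposure makes silent chromatin leaky, so two quite different barriers could both look weak. At HMR, expect it to shrink apparent repression by tens of times.
2. Grow triplicates in selective 2% raffinose medium at 30°C to OD600 0.7. Raffinose leaves the polymerase uninduced without the lag that glucose causes.
3. Save a zero sample, bring galactose to 2%, and freeze pellets after 0.5, 1, 2, 4 and 8 hours. Dilute with warm galactose medium to keep density steady. The early samples reveal the protection that passaging hides.
4. Measure total RNA by random-primed RT-qPCR, since polyadenylation appears incomplete. Use polymerase-free controls to assess background and immunoblots to confirm equal induction.
5. For each locus and time, divide the reference-normalized sir4∆ signal by its SIR+ counterpart. Undetectable SIR+ RNA gives only a minimum ratio.
6. Compare the loci at the same stated time. Two hours is supported only for HMR, so check that both deletions are strongly induced then and both SIR+ strains remain close to baseline.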